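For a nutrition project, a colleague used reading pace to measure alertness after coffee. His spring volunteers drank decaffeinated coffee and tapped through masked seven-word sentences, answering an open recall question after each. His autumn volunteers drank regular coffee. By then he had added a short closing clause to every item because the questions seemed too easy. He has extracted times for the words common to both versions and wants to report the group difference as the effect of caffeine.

Restricting the analysis to identical words is the usual safeguard, but it assumes that later material leaves earlier reading untouched. In moving-window tasks, extending a sentence can shorten times on its unchanged words by about a quarter, even while recall gets harder. His design could therefore show a large apparent caffeine benefit with no help from caffeine. Since drink and length changed together, no covariate can separate them.

I recommend the following repair.

1. Randomize new volunteers to the two drinks and give everyone the same sentences. This matters most. To measure length too, randomize to all four combinations of drink and sentence version.
2. Use the same number of trials, fillers and proportions of question types throughout. Readers accelerate most on words that are never probed, although this is a much smaller influence.
3. For the four-group design, fit log(RT) ~ drink * length + length * trial + (1 | participant) + (1 | item) to the common words, adding supported random slopes. Code decaffeinated and short as −0.5, code their alternatives as +0.5, and standardize trial. With one sentence version, drop the length terms.
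4. Express the drink or length coefficient b as a percentage using 100 × (exp(b) − 1). Skip within-participant residualizing, which would remove the group differences.
5. Repeat the fit without word seven. It ended the short sentences, so it may lose wrap-up time in the long ones. A remaining length effect cannot be put down to that loss.
6. Analyze recall across trials with a logistic mixed model. Speeding up while accuracy rises points to learning, and speeding up while it falls points to disengagement.

The evidence for the length effect is incidental and limited to one language, and it may not extend to mixed-length lists or displays that hide length. The four-group design would show how large it is in his own task.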